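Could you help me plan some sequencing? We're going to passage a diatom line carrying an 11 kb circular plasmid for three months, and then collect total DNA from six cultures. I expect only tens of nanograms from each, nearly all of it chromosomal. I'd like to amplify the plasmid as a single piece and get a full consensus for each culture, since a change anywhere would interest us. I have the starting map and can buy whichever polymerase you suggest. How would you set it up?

Buy PrimeSTAR GXL, and make your first choice a pair of primers that face each other. With this enzyme and circles of roughly 8–11 kb, a close inward pair makes its expected small fragment and also a copy of the full plasmid with that fragment duplicated. Other polymerases haven't been established for this. The customary outward pair would leave you blind at its binding sites and in any space between them, whereas the long inward product has no gap.

Design the primers in unique sequence, with sites that don't overlap and 5′ ends about 130 bp apart. Order an outward pair as well.

Make up 10 µL reactions containing 1× GXL buffer, 200 µM dNTPs, each primer at 0.25 µM, 0.25 U enzyme and 2–4 ng DNA. The chromosomal background is fine, and sub-picogram quantities of plasmid suffice. Denature for 30 seconds at 98°C, then cycle 30 times through 10 seconds at 98°C, 15 seconds at 60°C and 2 minutes at 68°C.

Before using all six samples, compare the two pairs on serial dilutions of one. Expect two inward bands, with perhaps slightly less long product than the outward pair gives. Recover the large band from a 0.7% agarose gel, sequence it, assemble de novo and join the contigs into one circle. This gives an accurate consensus.

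It isn't known whether a mutation under a primer is preserved in that site's internal copy. Trimming primer sequence from read ends is worth trying, but verify those positions independently. Also, don't take the band as proof that the plasmid has stayed circular, because integrated tandem copies give it too.

Let the pilot decide. With no long band from either pair, check the DNA and try extending for longer. With an outward band only, use that and a separate short PCR over its sites and gap. With a plasmid-sized inward band, take all six cultures through the inward protocol.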